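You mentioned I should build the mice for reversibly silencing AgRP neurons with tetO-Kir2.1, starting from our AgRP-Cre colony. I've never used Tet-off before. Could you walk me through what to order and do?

You need two more lines: a Cre-dependent tTA and tetO-Kir2.1, ideally with a fluorescent marker. I'd start with ROSA-LNL-tTA (JAX 011008), since the alternative, ztTA, can be silent in some crosses despite its stronger promoter, though either needs testing with AgRP-Cre. Check JAX, MMRRC or the originating lab, and make sure you get tTA, since rtTA works the opposite way. Cre unlocks tTA in AgRP neurons, which drives Kir2.1 and silences them whenever doxycycline is absent.

Cross the new lines together, then breed double carriers to AgRP-Cre. With heterozygous parents, one pup in eight is a triple, so allow six to nine months. Keep littermates lacking tetO-Kir2.1 as controls, and test ear DNA for the deleted stop, because AgRP-Cre occasionally recombines throughout the embryo.

Order 40 mg/kg doxycycline chow and feed it from mating onward to prevent developmental compensation. Go to 200 mg/kg only if you see leak, as it washes out more slowly. Buy matched plain chow too, since a diet change alone can alter feeding.

Before expanding the colony, move a pilot group to plain chow in clean cages at eight weeks. Check expression at two, four and six weeks, confirm silencing in slices, and measure refeeding after a fast. Then restore doxycycline, allowing two weeks or so for reversal. If nothing expresses, even in triples raised without doxycycline, check stop excision and tTA mRNA in the arcuate, or switch tTA lines.

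If you only need hours of silencing, Cre-dependent hM4Di AAV in your existing mice is much quicker.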